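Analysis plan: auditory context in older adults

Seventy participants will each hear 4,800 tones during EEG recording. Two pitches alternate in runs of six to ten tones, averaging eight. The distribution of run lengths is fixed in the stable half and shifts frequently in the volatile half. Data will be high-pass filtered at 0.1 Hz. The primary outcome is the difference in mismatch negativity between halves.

Trials will be labelled by the conventional requirement of five identical predecessors. That requirement can obscure phase differences when it discards changes after short runs and leaves only 50–60 trials per cell, in which case two predecessors are preferable. Here every run contains at least six tones, so all of the roughly 300 changes per half qualify, and relaxing it would add no deviants.

We will therefore take each pitch change as a deviant and each run's sixth tone as a standard, then compare their difference between halves within participants.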